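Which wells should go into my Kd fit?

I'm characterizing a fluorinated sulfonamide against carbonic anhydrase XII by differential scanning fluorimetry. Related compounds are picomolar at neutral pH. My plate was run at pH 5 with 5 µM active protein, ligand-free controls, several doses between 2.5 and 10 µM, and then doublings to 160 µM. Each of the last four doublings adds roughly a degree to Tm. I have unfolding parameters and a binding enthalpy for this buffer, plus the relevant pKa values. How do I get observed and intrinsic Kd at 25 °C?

Look first at what Tm does beyond one equivalent, because that decides which wells to fit. With reversible picomolar binders, it sometimes jumps at 1:1 and then stays level, perhaps because the complex dissociates too slowly for the heating ramp. Fitting that level stretch makes binding look too weak, and the empirical remedy is to pin the model to the control and the first saturated well.

You are still gaining a degree per doubling at 32 equivalents. That is ordinary equilibrium behavior, so use all your wells.

1. Convert temperatures to kelvin and concentrations to molar. Average the controls to obtain T₀, and set Pt to 5 × 10⁻⁶ M.

2. Describe unfolding with your pH 5 enthalpy and heat capacity change, holding both constant:

   ΔGu(T) = ΔHu(1 − T/T₀) + ΔCp[T − T₀ − T ln(T/T₀)]

   Ku(T) = exp(−ΔGu/RT)

3. Describe the temperature dependence of binding with your fixed binding enthalpy:

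   Kd(T) = Kd,obs exp[(ΔHb/R)(1/T − 1/298.15)]

4. For each total ligand concentration, Lt, solve this depletion equation numerically for the predicted Tm:

   Lt = [Ku(Tm) − 1][Kd(Tm) + Pt/(2Ku(Tm))]

5. Vary Kd,obs to minimize the squared differences between predicted and measured Tm over the entire series. Check that the residuals show no trend with dose.

6. Correct for protonation, with pKs for the sulfonamide and pKz for the zinc-bound water, both at 25 °C:

   Kd,int = Kd,obs/[(1 + 10^(pKs − 5))(1 + 10^(5 − pKz))]

Report both constants with the pH and temperature, allowing about a factor of two for assay uncertainty. Expect the intrinsic value to be much smaller, since little of the sulfonamide is in its binding, deprotonated form at pH 5. The potency of related compounds at neutral pH gives you no reason to discard your high doses.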